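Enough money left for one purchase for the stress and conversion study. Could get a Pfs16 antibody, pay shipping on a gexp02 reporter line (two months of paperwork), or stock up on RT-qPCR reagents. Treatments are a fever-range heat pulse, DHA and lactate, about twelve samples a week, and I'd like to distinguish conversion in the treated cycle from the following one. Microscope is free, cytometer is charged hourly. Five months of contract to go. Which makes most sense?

Buy the Pfs16 antibody for next-cycle conversion, and use Giemsa for the treated cycle, where DHA on rings may raise Pfs16 positivity without extra gametocytes developing. Whether heat or lactate does this is unknown. The antibody uses your free microscope, twelve samples a week is manageable, and it scores individual cells. The reporter would cost two of your five months plus cytometer fees, while qPCR is confounded by the stage shifts that heat and DHA cause.

Synchronise tightly and split each treated culture. Block reinvasion in one half with heparin and count D-shaped or elongated gametocytes around 96 hours after invasion, dividing by day-1 parasitaemia for same-cycle conversion. Smear again later to catch delayed gametocytes. Let the other half reinvade once, add heparin, stain for Pfs16 around 40 to 48 hours after invasion, and subtract the first half's gametocytaemia. Count per red cell so killing doesn't mimic induction, compare with untreated levels, and treat early rings for the same-cycle test.

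Before ordering, check that it works in IFA and that you have a matching secondary.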